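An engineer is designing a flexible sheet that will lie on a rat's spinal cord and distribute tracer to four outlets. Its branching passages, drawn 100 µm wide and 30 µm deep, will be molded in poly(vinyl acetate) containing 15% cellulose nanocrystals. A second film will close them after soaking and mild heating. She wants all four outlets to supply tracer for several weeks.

**Why not just cast, peel and seal?** That customary route copies the mold well, but soaking and bonding remove half to three quarters of the depth.

**What should she do instead?** She should heat-press the dried film on its mold, between PTFE sheets, at 90 °C for one hour, then cool and demold. Cross-sections of bonded sheets will show whether the shape held.

**Is that enough for implantation?** No. Even pressed 100 µm passages can stick shut in the body. She should use about 50 µm and monitor flow, since animal evidence is slim.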